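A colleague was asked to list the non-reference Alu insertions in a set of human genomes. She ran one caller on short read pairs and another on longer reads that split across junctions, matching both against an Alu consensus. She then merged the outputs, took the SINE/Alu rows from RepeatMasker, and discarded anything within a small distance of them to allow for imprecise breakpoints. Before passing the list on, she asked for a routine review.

The filter needs two changes before this list is shared.

The SINE/Alu rows omit 7SL RNA genes and pseudogenes, which are classed as srpRNA. Because 7SL is Alu's ancestor, their reads can pass for new Alu copies. She should discard all candidates within 200 bp of a 7SLRNA annotation, from either caller.

She should also keep evidence types apart when filtering near Alus. A normal pair from the tail of the size distribution can reach an existing Alu and suggest an insertion far outside her margin. Calls resting on pairs alone need a margin of one measured fragment length on both sides, plus at least two fragments supporting each flank. Uniquely anchored long split reads have no such dependence on fragment size, so applying that margin to them would waste real discoveries.

These widths are starting values. She can check them by plotting each caller's candidate density against distance from both annotation types and seeing where the excess ends. PCR should cover random calls from each caller and, separately, any apparent gene disruptions.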